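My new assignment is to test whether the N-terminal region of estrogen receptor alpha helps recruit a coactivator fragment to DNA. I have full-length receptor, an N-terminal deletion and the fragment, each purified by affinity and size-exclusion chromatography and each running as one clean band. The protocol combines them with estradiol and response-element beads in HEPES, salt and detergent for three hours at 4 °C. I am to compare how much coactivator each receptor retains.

The main thing is to get equal molar amounts of the two receptors onto the beads and offer each the same amount of coactivator. Equal masses would give me more molecules of the shorter receptor, so I'll calculate from the molecular weights.

A long incubation with a truncated protein would give me pause if it took place in mammalian lysate. There, the proteasome can remove one construct despite cold and a standard cocktail, imitating weak binding, and I would add MG-132 to every sample. My reactions are assembled from purified proteins in buffer, so that source of loss is absent and I'll leave the drug out. Nor can either receptor alter the coactivator's expression, since I am pipetting it from a single stock.

I'll follow the protocol as written, including DNA beads without receptor to measure background. After washing all tubes alike, I'll subtract that background and divide the coactivator signal by the molar amount of receptor recovered. If the deletion reproducibly retains less, I'll conclude that the N-terminal region contributes to recruitment.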